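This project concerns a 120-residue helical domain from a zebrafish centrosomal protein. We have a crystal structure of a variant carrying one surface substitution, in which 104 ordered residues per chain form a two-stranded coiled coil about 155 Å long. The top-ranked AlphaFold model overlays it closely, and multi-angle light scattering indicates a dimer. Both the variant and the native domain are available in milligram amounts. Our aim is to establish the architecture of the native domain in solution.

Standard practice would accept the structure because three methods agree, but none has measured its dimensions in solution. Prediction and crystallisation can favour the same one of several near-equivalent packings, and a bundle of two hairpins would also register as a dimer. Our decision will therefore rest chiefly on steps 3 and 4.

1. We will determine native and variant masses from 1 to 10 mg/ml, in case the substitution or concentration changes the assembly.

2. We will record small-angle X-ray scattering with in-line size exclusion (SEC-SAXS), choosing a loading that gives one predominant species.

3. We will take length from the point where the distance distribution, P(r), returns to zero. At 1.5 Å per residue, the complete domain could span 180 Å. A value near 90 Å, with high helicity, will suggest doubling back.

4. We will plot ln[qI(q)] against q², where I is intensity and q = 4π sin(θ)/λ. The cross-sectional radius is Rc = √(−2 × slope), using the straight portion with qRc under about 1.3. We will read 8–9 Å as two helices and 10–14 Å as four, unless the sample is mixed or globular.

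5. Every candidate, with missing residues restored, will be fitted to the full profile. We will compare residuals and χ², aiming for about 1–2, and require matching mass, length and thickness.

6. A short, thick dimer will prompt construction and fitting of a hairpin model. Should an extended antiparallel tetramer structure become available, we will bisect it and connect adjacent helix ends with short loops, retaining its hydrophobic core.

7. Repeated molecular dynamics runs will test whether the model is more stable than versions displaced in register by one to eight residues.

Registers or orientations of similar shape will be resolved by crosslinking or mutagenesis. Evidence for this kind of misleading agreement is limited to one protein, so we assume neither outcome. If scattering fails, we will report the resemblance between prediction and crystal and leave the solution architecture explicitly untested.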